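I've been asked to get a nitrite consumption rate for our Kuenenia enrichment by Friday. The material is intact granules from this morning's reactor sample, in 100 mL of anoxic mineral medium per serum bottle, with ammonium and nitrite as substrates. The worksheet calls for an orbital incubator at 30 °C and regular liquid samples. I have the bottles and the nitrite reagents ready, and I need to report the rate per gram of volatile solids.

Is there any reason to keep these still? The caution I remember concerns anammox extracts and protein fractions supplied with ascorbate and a phenazine. There, on limited evidence, shaking can lower activity, and a very thin layer under a large headspace should shed its NO without help.

But I have whole granules living on their normal substrates. Their enzymes are inside cells, and those cells use the NO with ammonium as they make N₂. I have no dilute free protein to look after and no NO end product to drive off. Granules also sink, so in 100 mL of unmixed medium they would deplete the nitrite around them, and I would partly be measuring diffusion. Mixing has a real job here.

I'll follow the worksheet and shake just fast enough to keep the granules moving. I'll keep the bottles sealed and anoxic, include a biomass-free control, and fit the linear part of the nitrite decline. Then I'll multiply the corrected slope by the liquid volume and divide by the mass of volatile solids.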